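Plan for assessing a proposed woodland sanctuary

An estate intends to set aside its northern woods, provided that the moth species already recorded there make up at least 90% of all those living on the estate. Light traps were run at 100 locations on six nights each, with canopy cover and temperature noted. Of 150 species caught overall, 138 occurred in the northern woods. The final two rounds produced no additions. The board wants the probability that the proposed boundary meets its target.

Establish first whether trapping missed almost nothing, because that is when the computed estate total is most likely to get stuck. From a pilot fit, draw occupancy ψ and nightly detection p from their community distributions and average [1 − ψ(1 − (1 − p)^6)]^100.

Use a data-augmented occupancy model in JAGS for both pilot and final fits. Pad the records with never-caught species and define richness N as the sum of inclusion indicators. To restrain extreme totals, assign Beta(0.001, 1) to inclusion probability and normal priors with standard deviation 2.25 to the logit community means. The target is met when 138/N is at least 0.9, so N must not exceed 153. Just four unseen species would reverse the decision.

If the missed fraction is near zero, be prepared for R-hat for N anywhere from above 1.5 to infinity. The indicators then change very slowly, and prolonging the run is no assured remedy. Evaluate hyperparameter convergence separately and examine N chain by chain. Initialize chains with few, some and many unseen species included. Chains that all begin and remain at 150 would appear to approve the boundary with certainty. This behavior may not carry over to other samplers or parameterizations, so inspect the traces afresh after any change.

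If the fraction exceeds roughly 15–20%, mixing should be easier, but N will be diffuse and often overstated, which could wrongly reject the boundary. Conclude only that the inventory may be incomplete.

Raise the ceiling until the highest tenth of the span between the lowest sampled N and that ceiling contains less than 1% of draws, or limit N to the known regional fauna.

Repeat the calculation across priors and covariate sets. Ignoring canopy or temperature could understate N with false precision and favor approval. Review the low end of fitted detectability too, since overweighting it raises N and underweighting it lowers N. Moths that hardly ever come to light remain beyond any check.

Report the proportion of draws with N at most 153 for each chain. If sticking persists, say so and mark the probability as unreliable. Should the board accept a target based on recorded species, N is unnecessary and a faster fixed-list model will serve for habitat questions.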